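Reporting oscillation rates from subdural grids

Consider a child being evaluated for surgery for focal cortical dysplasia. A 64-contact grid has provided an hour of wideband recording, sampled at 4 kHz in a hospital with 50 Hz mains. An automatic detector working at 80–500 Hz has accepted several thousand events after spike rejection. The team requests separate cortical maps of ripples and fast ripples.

A detector's passband does not establish the frequency of what it detects. Short gamma bursts have spectral skirts extending above 80 Hz, and filtering removes the peak while retaining the skirt. If a fifth of events are of this kind, ripple counts are inflated by a quarter or more. The share varies and must be measured locally.

For each event, apply a Stockwell transform to one second of unfiltered recording. At the maximum of the filtered Hilbert envelope, locate the high-frequency peak between 60 and 500 Hz. Both the unfiltered input and the low floor are essential.

Next, find the minimum between 40 Hz and that peak. Its power should be below 0.8 times the peak's, and the peak should exceed half the nearest maximum below the trough, throughout the envelope's half-maximum width. These thresholds have little validation, so calibrate them against visually reviewed events.

Map gamma (below 80 Hz), ripples (80 to under 250 Hz) and fast ripples (250–500 Hz) separately. Retain all three maps, because discarding gamma is not known to improve localization.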